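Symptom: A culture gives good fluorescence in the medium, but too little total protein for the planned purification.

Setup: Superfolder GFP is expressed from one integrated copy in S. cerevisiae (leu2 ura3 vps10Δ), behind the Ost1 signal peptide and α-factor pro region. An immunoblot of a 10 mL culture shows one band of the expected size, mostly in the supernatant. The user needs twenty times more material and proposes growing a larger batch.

Assessment: With functional Vps10, this leader would be worth replacing before scaling up. Its pro region helps superfolder GFP largely by rescuing posttranslational import into the ER, a job that disappears behind cotranslational Ost1. It still hastens ER export, and the combination suits Pichia, but wild-type S. cerevisiae diverts more of it to the vacuole and secretes less than with Ost1 alone.

The genotype here includes vps10Δ. That route is already closed, so trimming the leader is unlikely to gain much.

Action:

1. Keep the construct and strain.
2. Divide the required mass by the measured concentration and the expected fractional recovery to obtain the culture volume.
3. Match the small culture's medium, aeration and harvest density.
4. Blot cells and medium again at harvest. Leader performance is not consistent between laboratories, so verify yield and band size in your own batch.

Note: This decision does not transfer to other cargo, including other fluorescent proteins. For each, assess output and processing with Ost1 only, the hybrid and the full α-factor leader.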